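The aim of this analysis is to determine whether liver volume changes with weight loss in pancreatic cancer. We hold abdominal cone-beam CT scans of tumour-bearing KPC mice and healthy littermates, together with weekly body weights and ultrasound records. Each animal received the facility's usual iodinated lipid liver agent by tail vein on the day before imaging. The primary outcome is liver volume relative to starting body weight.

Spontaneous KPC tumours slowly accumulate the liver agent Fenestra LC despite their poor perfusion, and patches can match liver by 24 hours. Thresholding alone could therefore count tumour as liver, inflating volumes only in the cancer group. We will confirm which agent was given, identify each tumour by shape, position and ultrasound, and exclude the whole mass before measuring liver. Because evidence for this uptake is limited and does not cover other lipid agents, we will also scan excised tumours beside liver, spleen and kidney.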